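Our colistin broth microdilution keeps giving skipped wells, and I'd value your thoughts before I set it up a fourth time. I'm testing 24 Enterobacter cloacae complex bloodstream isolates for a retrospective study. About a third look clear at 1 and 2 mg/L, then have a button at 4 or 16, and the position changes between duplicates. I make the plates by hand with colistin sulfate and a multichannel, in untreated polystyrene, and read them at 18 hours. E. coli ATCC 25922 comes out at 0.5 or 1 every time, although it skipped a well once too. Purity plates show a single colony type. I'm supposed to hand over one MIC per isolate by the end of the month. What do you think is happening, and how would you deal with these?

This is most likely colistin heteroresistance, which is common in the E. cloacae complex. A small resistant subpopulation takes off in some wells by chance, so the skips move and purity plates look clean. A fourth identical run probably won't settle it.

The skipped control well leaves room for a smaller contribution from pipetting or colistin binding to plastic. Prepare each concentration in bulk in glass, use cation-adjusted Mueller-Hinton broth without polysorbate, and confirm an inoculum of 5 × 10^5 CFU/mL.

To distinguish the two, spread about 10^7 CFU of each affected isolate on Mueller-Hinton agar containing 4 and 8 mg/L colistin, alongside ATCC 25922 and drug-free counts. Incubate for 48 hours, then identify and retest any colonies. Enterobacter with raised MICs supports heteroresistance, while no growth points towards your trays, so retest those isolates on a commercial microdilution panel. Include E. coli NCTC 13846, which usually reads 4 mg/L.

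For the handover, agree one rule now. With a single skipped well, read the MIC above the highest well showing growth. Multiple skips make the test invalid, so record persistent offenders as "MIC indeterminate", adding "heteroresistant" where confirmed. Analyse them separately, because taking the first clear well would undercount resistance.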